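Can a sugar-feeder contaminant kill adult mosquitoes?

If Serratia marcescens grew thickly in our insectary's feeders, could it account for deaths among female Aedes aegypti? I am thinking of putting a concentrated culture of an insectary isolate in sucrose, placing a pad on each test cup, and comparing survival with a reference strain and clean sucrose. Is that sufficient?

Run each of your three treatments in two sets of cups, one with separate drinking water and one without, and report them individually. Aedes aegypti females fed dense S. marcescens live longer with water, gaining anything from a few days to roughly two weeks depending on the strain. This is known from just one isolate and its mutant, so your paired cups will show how yours behaves. With only the pad, you could blame the contaminant for deaths it would not cause in cages supplied with water. Judge the threat to your colony from the set that matches your insectary's cages.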